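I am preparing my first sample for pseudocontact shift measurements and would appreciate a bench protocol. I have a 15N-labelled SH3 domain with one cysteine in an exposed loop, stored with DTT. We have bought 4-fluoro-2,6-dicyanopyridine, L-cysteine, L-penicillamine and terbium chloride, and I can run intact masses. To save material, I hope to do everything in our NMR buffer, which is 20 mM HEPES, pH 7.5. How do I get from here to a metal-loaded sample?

Save the NMR buffer for the end. Building the binding site requires **both 300 mM NaCl and 0.5 M aminothiol** to finish promptly. The millimolar amounts familiar from other cyanopyridine ligations can leave both nitriles unreacted overnight in a buffer like yours, and tend to convert only one even with salt.

1. Reduce the protein fully and remove the DTT. Incubate 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C. The mass should rise by 127 Da.
2. Clear the excess reagent by exchanging into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl.
3. Set up the decisive reaction with final concentrations of 50 µM protein, 0.5 M cysteine or penicillamine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Leave it for 30 minutes at 25 °C. The TCEP guards against cystine precipitation. Separate batches with the two aminothiols will give you different tensors.
4. Measure the intact mass again. Complete tags add 335 Da in total with cysteine, or 391 Da with penicillamine. Totals of 231 or 259 Da mean that one nitrile remains. In that case, check the salt and aminothiol concentrations before suspecting oxidation or waiting longer.
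5. Once both nitriles have reacted, exchange into your HEPES buffer.
6. Determine the concentration at 280 nm, increasing the protein's extinction coefficient by 6850 M⁻¹ cm⁻¹ for the cysteine-derived tag or 5400 for the penicillamine-derived tag. Omitting this inflates the apparent concentration and hence the metal dose.
7. Titrate in about 0.6 terbium ions per tag. Substantially more can broaden peaks and precipitate the sample.

The recipe works on a range of proteins, but the salt dependence is only qualitatively known. If your domain dislikes these conditions, follow its mass over time at several salt and aminothiol concentrations, and choose the mildest combination that completes both additions.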